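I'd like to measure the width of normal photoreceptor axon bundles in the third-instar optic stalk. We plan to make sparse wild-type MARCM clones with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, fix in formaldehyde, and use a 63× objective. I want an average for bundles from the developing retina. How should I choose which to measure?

Any selection based on color would rely on a repressor keeping everything else invisible, and things described as inactive often retain plenty of activity. An enzyme missing one of the three anchors for its iron-sulfur cluster, for instance, can still work once the cluster is rebuilt. If any nerve remains labeled under Gal80, you will mix its width into your retinal average, and may mistake it for an unusually thick bundle.

Bolwig's nerve, the larval optic nerve, does exactly that, though the reason is unknown. Expect one green bundle through the stalk into the brain even with no clones. Get familiar with it in unshocked larvae of your full genotype. Then image the entire disc, stalk and lobe, identify that nerve first, and measure only bundles you can follow to green cell bodies in the disc.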